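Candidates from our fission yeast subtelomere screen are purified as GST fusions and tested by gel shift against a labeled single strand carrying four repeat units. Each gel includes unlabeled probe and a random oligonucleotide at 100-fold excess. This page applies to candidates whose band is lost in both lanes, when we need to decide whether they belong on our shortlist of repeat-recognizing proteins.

1. Measure affinity directly for each repeat strand, the annealed duplex and matched scrambles before rejecting a candidate. Random DNA at this dose can overwhelm a strong preference, and our probe may be the wrong strand.
2. Capture about 60 response units of each biotinylated DNA on a surface plasmon resonance chip. Sparse, equal loading keeps the surfaces comparable.
3. Inject buffer, then 50, 100, 200, 400 and 800 nM protein, allowing three minutes on and ten off. Extend the series if it misses the dissociation constant (Kd).
4. Fit equilibrium signals to R = Rmax × P/(Kd + P), with P as protein concentration. Rank by Kd ratios, calling the values apparent because repeats present several sites.
5. Change the repeat count at fixed length until binding levels off, since too few copies can conceal recognition.
6. Run GST alone to exclude binding by the tag.
7. If chip and gel conflict, redo the gel with the best-bound DNA, subsaturating protein and graded competitor. Buffer and immobilization also differ, so the cause cannot be assumed.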